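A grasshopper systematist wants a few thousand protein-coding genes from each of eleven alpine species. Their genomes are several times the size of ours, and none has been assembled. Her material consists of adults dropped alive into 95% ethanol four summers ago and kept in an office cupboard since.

Living cells splice genes into messenger RNA, omitting the noncoding bulk that swamps shotgun sequencing. Strong ethanol then dehydrates those cells, probably slowing RNA decay. Different copies break at different places, so overlapping fragments can still reconstruct genes.

It follows that she should try RNA before recollecting. Grind whole animals over liquid nitrogen, extract with TRIzol and glycogen, amplify cDNA from the best extracts, then sequence and assemble. Spiders stored this way can yield roughly 90% of conserved benchmark (BUSCO) genes. For grasshoppers that is only plausible, so pilot a few, retaining vouchers.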